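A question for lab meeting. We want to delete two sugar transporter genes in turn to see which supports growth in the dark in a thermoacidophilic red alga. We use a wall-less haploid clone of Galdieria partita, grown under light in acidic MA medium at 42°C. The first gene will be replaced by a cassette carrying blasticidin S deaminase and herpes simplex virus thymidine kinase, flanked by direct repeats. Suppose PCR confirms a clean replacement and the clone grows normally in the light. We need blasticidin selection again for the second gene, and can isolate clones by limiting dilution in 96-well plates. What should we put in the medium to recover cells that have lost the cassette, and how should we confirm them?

The cassette carries thymidine kinase between direct repeats, so occasional recombination should remove both markers and leave one repeat behind. Ganciclovir is the usual way to recover those cells, since the viral kinase converts it into a precursor that poisons DNA synthesis. In a haploid, a single excision is enough.

The question is whether this works in hot acid. The enzyme sits in a cytoplasm near neutrality, so the medium's pH should not affect it, and 42°C is not far above its normal working temperature. Acid could alter drug uptake or stability, but ganciclovir lacks the acid-sensitive sugar linkage of ordinary purine nucleosides, and these cells have no wall. I would expect any weakness to show up as a need for a high dose, which is no reason to abandon the approach.

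The deleted transporter should not hinder recovery, because the clone grows normally in the light and needs no added sugar. Fluoroorotic acid would be inappropriate, as it selects against a different marker. Blasticidin must be withdrawn, since it would kill the cells we want, and several generations without it will let excision occur and leftover kinase dilute away.

The likeliest misleading result is a survivor with a mutated or silenced kinase that still carries the deaminase. Such a clone would spoil the second selection, so ganciclovir resistance alone is insufficient. Mixed wells would cause the same trouble, but sufficiently sparse dilution makes them uncommon.

I would grow the clone without blasticidin, then select in ordinary MA medium with ganciclovir, in the light at 42°C, and clone survivors by limiting dilution. As a precaution, I would set the dose with a short titration reaching about a milligram per millilitre, choosing one that stops the cassette strain but spares its parent. For confirmation, I would require PCR across the locus to give only the short, single-repeat product, in a clone that is again killed by blasticidin. I am fairly confident this will work, and less certain of the concentration required.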